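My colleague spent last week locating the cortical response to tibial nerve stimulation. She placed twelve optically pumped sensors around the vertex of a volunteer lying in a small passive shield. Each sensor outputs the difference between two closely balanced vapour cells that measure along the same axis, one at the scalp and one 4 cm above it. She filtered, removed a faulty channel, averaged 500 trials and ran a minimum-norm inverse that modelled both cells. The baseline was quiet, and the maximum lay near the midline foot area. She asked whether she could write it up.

Her analysis is appropriate, and she can proceed. The question I considered was whether spatially uniform interference had been left in the data. That is a real concern when a small patch of ordinary single-axis magnetometers is used in a passive shield, even after reference regression. There, first-order homogeneous field correction deserves a trial, because it can remove proportionally more noise than signal despite roughly halving the peaks.

Her sensors, however, are gradiometers. A uniform field reaches both balanced cells equally and cancels in their difference before any analysis begins. Projecting out three orientation-based patterns would target a field that the hardware has already rejected, and it could remove some of the foot response.

She should keep the present data and the two-cell lead field. For the report, she should calculate signal-to-noise ratio as |peak mean − baseline mean| / baseline standard deviation. She should also plot the lead-field norm at each cortical location to confirm that the array is adequately sensitive at her maximum, since the foot area extends deep between the hemispheres.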